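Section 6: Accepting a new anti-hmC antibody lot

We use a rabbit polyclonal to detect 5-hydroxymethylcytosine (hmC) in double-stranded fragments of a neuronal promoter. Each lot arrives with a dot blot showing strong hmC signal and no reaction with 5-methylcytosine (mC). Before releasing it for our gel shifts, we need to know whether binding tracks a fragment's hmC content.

1. Build matched single-CpG duplexes carrying hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. This matters most, because an antibody can bind hmC/mC and hmC/hmC yet nearly miss hmC/C. The supplier's blot cannot reveal this, since mC can assist recognition without binding well itself.
2. Anneal with excess unlabelled strand, because leftover labelled strand can mimic duplex binding.
3. Include single-stranded hmC DNA as a positive control, since some antibodies bind only single strands.
4. Combine about 0.75 nM probe with antibody at 1:100 and 1:200, adding a few micromolar competitor duplex to suppress nonspecific binding. Incubate overnight at 4°C, then run a cold native gel to preserve complexes.
5. Titrate the antibody and calculate shifted/(shifted + free), because even high concentrations may not rescue hmC/C.
6. Compare hmC/mC with hmC/C. Each holds one hmC, so a difference without appreciable mC/mC binding shows partner dependence. Reserve such lots for denatured DNA when surveying total hmC.

Repeat this for each lot and sequence context, as the evidence covers only one polyclonal and short synthetic probes.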